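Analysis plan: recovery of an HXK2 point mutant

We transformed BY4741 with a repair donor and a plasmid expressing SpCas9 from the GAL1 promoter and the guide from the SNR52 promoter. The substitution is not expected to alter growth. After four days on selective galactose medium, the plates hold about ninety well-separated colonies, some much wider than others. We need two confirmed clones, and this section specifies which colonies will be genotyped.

This plasmid contains only one GAL1 promoter. When nuclease and guide each have their own copy, the copies can recombine, which tends to produce large, poorly edited colonies and makes small ones the better choice. Our guide is driven by SNR52, so there is no second copy to recombine with, and uneven size alone gives no reason to prefer small colonies. We will therefore pick twelve well-separated colonies as usual, without regard to size. We will amplify the locus with primers outside the donor arms, sequence the clean products, and retain two clones carrying the substitution.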